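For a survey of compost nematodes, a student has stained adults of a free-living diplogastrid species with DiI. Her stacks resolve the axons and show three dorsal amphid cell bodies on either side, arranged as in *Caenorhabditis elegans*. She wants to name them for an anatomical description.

A stained pattern reflects both cell position and dye uptake. If one neighbor gains uptake while another loses it, the count survives although the identities change. Thus the *C. elegans* trio is ASK, ADL, ASI, while its lookalike in *Pristionchus pacificus* is probably ADF, ASK, ADL. It follows that neither list can simply be copied to a third species. Trace the axons, and provisionally assign ADL to the cell whose axon avoids the amphid commissure and branches after entering the nerve ring laterally. Name its neighbors relative to it, then check their endings and independent markers.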